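A control lacking the whole intervention cannot tell you which part mattered.

In fly larvae, the Gal4 driver used to express muscle transgenes can itself reduce responses to transmitter packets. Nobody knows why, but when it does, comparison with wild type wrongly credits that reduction to the transgene, however often the experiment is repeated.

In fly clock cells, overexpressing even an unrelated protein can redistribute daily activity, possibly by straining protein maintenance. Parental controls make no such protein, so they lend false support to a specific function.

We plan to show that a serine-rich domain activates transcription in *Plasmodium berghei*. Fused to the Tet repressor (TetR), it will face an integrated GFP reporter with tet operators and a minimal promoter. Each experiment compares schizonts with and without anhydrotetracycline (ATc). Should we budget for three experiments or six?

Each repeat removes the feature and its support together, so the support's effects recur just as faithfully.

| Case | Feature | Overlooked |
|---|---|---|
| Muscle | Transgene | Driver |
| Clock | Protein identity | Expression itself |
| Parasite | Domain | Bound TetR |

Six experiments could simply make a false claim more convincing.

TetR alone can give ATc-repressible expression in *P. berghei*, so budget first for a TetR-only line. Match the locus, promoters and reporter, use single copies, and check for comparable protein levels. Include both lines in every experiment. Then choose the number of repeats from pilot variation in untreated fusion minus untreated TetR-only, because that difference measures the domain's activity.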